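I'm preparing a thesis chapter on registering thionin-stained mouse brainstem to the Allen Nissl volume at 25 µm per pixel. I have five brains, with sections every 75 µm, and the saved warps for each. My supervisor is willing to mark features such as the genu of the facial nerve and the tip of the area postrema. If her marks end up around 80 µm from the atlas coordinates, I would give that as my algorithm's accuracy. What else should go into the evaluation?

Add one simulated stack that both your supervisor and your algorithm must process. The 80 µm would contain her error as well as yours, and asking her to mark twice would not show an offset she repeats. For hindbrain simulated from this volume and accurately registered, an expert can contribute around four times the error the algorithm does. The evidence for that size is narrow, so measure it for her.

1. Make an oblique reslicing of the volume. Throw away the partial slices at the ends and keep every third 25 µm slice.
2. Turn each slice randomly by less than 2.5° and move it by less than 10 pixels along each axis. Deform it with one of your real warps and adjust its contrast. Record every transform.
3. Choose 20 landmarks spread through the brainstem. Have her mark them in the simulated stack, with the transforms hidden, and in all five real brains.
4. Register the simulated stack with your usual settings.
5. Let m be her mark, a the atlas landmark, T the true section-to-atlas mapping and R your estimated mapping. Average |T(m) − a| for annotator error, |R(m) − T(m)| for algorithm error and |R(m) − a| for combined target registration error. Only the last is available in real brains.
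6. Check her simulated error against the real score. If both are around 80 µm, you are probably at the limit of her marking, and finer comparisons are worth trying with better landmarks or fiducials. If the real score is far higher, examine overlays for failed alignment or unclear anatomy. If it is clearly lower, revise your simulation.

Your algorithm may find a distorted atlas easier than thionin sections, so its simulated error is probably optimistic and does not establish its error in tissue. Put the three simulated errors side by side in the chapter, and present the 80 µm as combined annotator and algorithm error.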